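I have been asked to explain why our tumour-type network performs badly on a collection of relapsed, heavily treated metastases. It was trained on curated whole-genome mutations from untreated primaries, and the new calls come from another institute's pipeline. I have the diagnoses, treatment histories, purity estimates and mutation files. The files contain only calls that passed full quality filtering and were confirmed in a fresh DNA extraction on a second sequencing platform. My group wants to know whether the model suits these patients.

My first thought, with another pipeline involved, is whether one kind of false call is swamping the input. That happens with unfiltered calls, where an error tied to a particular sequence context can recur in every sample and account for most of the lost accuracy. But these mutations have all been filtered and independently confirmed. There are no failed calls left to remove, and deleting an abundant substitution class would throw away real biology.

I will therefore treat this as an ordinary validation in a new population. I will check that every diagnosis is among the model's labels, then calculate recall for each tumour type, with confidence intervals, beside the figures for held-out primaries. Next I will break down the errors by treatment, purity and mutation count. Some therapies leave real mutations of their own, and low purity or a less sensitive caller can hide informative ones.

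If the shortfall persists in well-sampled tumours of supported types, I will recommend adding treated metastases to training and testing on separate patients before we use the model in this group.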